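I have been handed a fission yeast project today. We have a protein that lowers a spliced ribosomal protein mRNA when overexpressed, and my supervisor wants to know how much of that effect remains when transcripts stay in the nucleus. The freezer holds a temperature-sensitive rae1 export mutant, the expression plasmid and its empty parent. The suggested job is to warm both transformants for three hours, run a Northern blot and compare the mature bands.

What will be left in my empty-vector lane? Retained mRNA can be degraded by the nuclear exosome, so the block alone might remove most of the band. I would see two faint lanes and wrongly conclude that repression needs export.

So I need the rae1 mutant combined with rrp6Δ, on the model of mex67-5 rrp6Δ in budding yeast, alongside both single mutants and wild type. I also distrust three hours, since prolonged heat could lower the transcript even without Rrp6. I'll pilot empty vector at 15, 30, 60 and 120 minutes, then take the earliest point when old cytoplasmic message has mostly gone and the spliced band could still fall severalfold measurably.

I'll normalise spliced RNA to a stable reference, calculate 1 − S(construct)/S(empty vector) within each strain and time, and compare that with the unshifted value.

The budding yeast evidence is thin and labs disagree, so I can't assume it transfers. I must check that the double mutant grows and retains RNA, that losing Rrp6 restores my control, and that overexpression lowers it again.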